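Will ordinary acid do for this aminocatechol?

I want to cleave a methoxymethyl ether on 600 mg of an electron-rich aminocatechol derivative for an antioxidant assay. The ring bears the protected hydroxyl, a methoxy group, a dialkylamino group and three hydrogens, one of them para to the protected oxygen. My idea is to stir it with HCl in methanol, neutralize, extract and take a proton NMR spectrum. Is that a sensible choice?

Yes, it is. The acid matters for a related electron-rich bromoaminocatechol ether, whose bromine lies para to the protected hydroxyl. Methanolic HCl replaces some of that bromine with hydrogen and some with chlorine, so that compound is deprotected with HBr generated from acetyl bromide in methanol.

Your ring carries no halogen, so it has none to lose or exchange. Stir with methanolic HCl until the starting material is consumed, neutralize and extract. Confirm by NMR that the methoxymethyl signals are gone, and take the phenol on to your assay.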